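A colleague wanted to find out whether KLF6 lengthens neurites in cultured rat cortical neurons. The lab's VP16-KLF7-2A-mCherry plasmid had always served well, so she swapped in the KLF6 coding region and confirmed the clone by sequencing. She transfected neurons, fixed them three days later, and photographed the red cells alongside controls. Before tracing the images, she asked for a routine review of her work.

Reusing a relative's vector is standard practice, but the 2A-mCherry design that suits VP16-KLF7 can erase most of KLF6's effect on growth. These images could make an active gene look inactive. She should repeat the experiment with untagged KLF6, stop codon intact, mixing one part separate EGFP plasmid with four parts KLF6 or inert control plasmid at equal total DNA. She can then trace green cells after confirming elevated KLF6 by immunostaining. Evidence for the penalty is limited, so running her original construct alongside would show whether it is usable.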